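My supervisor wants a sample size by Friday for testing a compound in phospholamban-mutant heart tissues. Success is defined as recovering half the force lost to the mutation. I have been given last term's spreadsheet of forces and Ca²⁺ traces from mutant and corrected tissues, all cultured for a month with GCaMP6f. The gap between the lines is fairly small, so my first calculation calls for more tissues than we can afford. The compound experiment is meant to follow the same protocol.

Everything depends on that gap, and I only know it in tissues containing a Ca²⁺ buffer. Sustained GCaMP6f can strengthen phospholamban mutants and slightly weaken controls. We might be testing our compound on top of another treatment.

Sample size scales with the inverse square of the effect. If the sensor hides half the gap, we would need about four times as many tissues at the same scatter. The evidence is too narrow for me to assume that factor, so Friday's proposal will be a pilot.

I will request eight untransduced, eight empty-vector and eight sensor tissues per line, repeated across batches with matched doses and recording conditions. A higher mutant-to-corrected force ratio with sensor than with empty vector would point to masking.

From the untransduced tissues, I will set the target effect d to half the difference in mean force and estimate the standard deviation s. Roughly 16s²/d² tissues per group gives 80% power at a two-sided 5% level, before allowing for batch structure. We will judge the compound in sensor-free tissues and image Ca²⁺ separately.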